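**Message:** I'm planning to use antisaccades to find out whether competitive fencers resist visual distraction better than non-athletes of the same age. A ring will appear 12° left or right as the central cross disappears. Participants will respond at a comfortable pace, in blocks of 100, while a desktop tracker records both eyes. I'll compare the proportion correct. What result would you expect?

**Reply:** You are letting two populations set their own tempo, then judging them on accuracy alone. People who act sooner have had less time to process what they saw, so they can score worse even when they are better at every matched moment.

If fencers habitually commit early, more of their saccades may leave while the ring still attracts gaze. They could tie or lose despite recovering faster. Or they could win just by keeping the rule in mind more steadily. I can't predict the ranking, and no ranking would answer your question, because the proportion correct is a composite of capture, lapses and timing.

At a comfortable pace, reflex-like errors often turn up 160–250 ms after the cue. In urgent tasks, capture is greatest at around 100 ms, and you can trace the recovery from it. Labs don't all agree on this, so run a pilot to see whether your curves start at chance, dip and rise.

Have the cross's disappearance mean "go", allow 450 ms to move, and show the ring after a random 0–350 ms gap. Accept even saccades that beat the ring. Aim for several thousand trials per person, with plenty launched 70–170 ms after the cue, and plot accuracy against that interval. Faster recovery in fencers should appear as an earlier rise to 75% correct. Score lapses separately, using only the flat final stretch of each group's curve.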